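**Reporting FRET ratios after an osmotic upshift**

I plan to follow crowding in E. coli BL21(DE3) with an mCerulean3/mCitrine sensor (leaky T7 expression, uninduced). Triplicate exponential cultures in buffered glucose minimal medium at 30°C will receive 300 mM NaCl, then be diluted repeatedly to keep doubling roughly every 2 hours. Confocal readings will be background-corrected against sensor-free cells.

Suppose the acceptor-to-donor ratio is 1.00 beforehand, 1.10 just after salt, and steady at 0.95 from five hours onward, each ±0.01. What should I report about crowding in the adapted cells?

I'll start where the sensor is made. Leaky expression supplies new chains continuously, each fluorophore matures at its own pace, and growth dilutes the pool. Because mCerulean3 matures slowly, some chains have a dark donor, and I wonder whether salt changes that fraction enough to lower the ratio by 5%.

In steady growth, the mature fraction depends on the maturation rate relative to the growth rate, not on how much protein is made. These cultures keep doubling roughly every two hours, with no induction pulse, and a disturbance from the initial shock would fade with time, whereas the ratio holds steady from five hours. A chain with a dark donor also contributes only through weak direct excitation of mCitrine. If that supplies roughly a tenth of the acceptor signal, I would need the mature donor fraction to approximately double to explain the drop. A modest slowing of growth cannot do that, and it would also improve acceptor maturation, pushing the ratio upward.

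Once mature, the sensor could be cleaved, leaving a donor without its partner. That would require extra, sustained cleavage in salt, and I see little reason to expect it in steadily growing cells lacking Lon and OmpT. The intact acceptor could instead be dimmed by acid or chloride, but mCitrine is fairly resistant to both, and adapted cells in buffered medium regulate their pH well. At the detector, the sensor-free correction removes autofluorescence, leaving a ratio that should mainly reflect sensor compactness.

I would report that the ratio rose by 10% immediately after salt and settled 5% below its starting value, well beyond the stated uncertainty, indicating that effective crowding in adapted cells is modestly lower than before the upshift. I would describe this as crowding experienced by the probe. It does not mean 5% less macromolecular mass per volume, since the response needs calibration and also depends on how the crowders are sized and arranged.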